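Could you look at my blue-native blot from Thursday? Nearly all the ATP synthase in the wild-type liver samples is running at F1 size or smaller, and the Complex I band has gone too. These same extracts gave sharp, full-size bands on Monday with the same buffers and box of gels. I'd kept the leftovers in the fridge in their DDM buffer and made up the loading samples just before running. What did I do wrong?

From your description, the mistake was almost certainly keeping the extracts in DDM for three days in the fridge. The detergent gradually strips lipids from the complexes, so F1 separates from the membrane sector and Complex I falls apart. Liver proteases may have added to the damage. Monday's good run makes the prep, buffers and gels unlikely culprits.

The leftovers won't reassemble, so for the repeat:

1. Start from fresh mitochondria or unsolubilised pellets stored at −80°C.
2. Solubilise on the day, using Monday's DDM-to-protein ratio and fresh protease inhibitors, for 10 to 20 minutes on ice.
3. Spin at 20,000 g for 20 minutes at 4°C, add the Coomassie just before loading and run cold straight away.
4. Snap-freeze spare mitochondria as single-use pellets before they meet detergent.

To check for proteolysis, run the leftovers beside fresh extract on an SDS western. A full-size ATP synthase subunit at similar intensity favours simple dissociation, while smaller fragments mean proteases contributed. If fresh extracts also fall apart, make new DDM, check that the tank stays cold and try the gentler digitonin at 4 to 6 g per gram of protein.

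Use Monday's results, and leave out Thursday's for every genotype, since differences could just reflect survival in storage.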